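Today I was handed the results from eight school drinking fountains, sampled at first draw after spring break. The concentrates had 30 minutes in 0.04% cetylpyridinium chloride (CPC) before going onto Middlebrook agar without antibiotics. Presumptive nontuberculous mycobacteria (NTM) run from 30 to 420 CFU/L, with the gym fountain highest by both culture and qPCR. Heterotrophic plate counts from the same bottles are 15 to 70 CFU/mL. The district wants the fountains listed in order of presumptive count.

A week of standing water makes me ask whether these plates stayed selective. CPC leaves some competitors alive, and when the water starts with thousands of heterotrophs per milliliter, those survivors can supply most of the colonies. In that event I would have to scale each count by its own identified NTM fraction before ranking, whatever qPCR showed.

These bottles top out at 70 CFU/mL, though, including the gym sample. That is comfortably within the range, roughly under 200, where this treatment generally works. The figure is only a guide, but nothing here comes close to it. The break evidently left no heavy background, and an adjustment would probably change little.

I will do the ordinary calculation, dividing colonies by the liters of original water represented on each plate, and sort the fountains from highest to lowest. The gym goes first. My table will label the values as presumptive NTM and include the heterotrophic counts. Our routine colony confirmation can proceed as normal, and I see no reason to resample or delay the list.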